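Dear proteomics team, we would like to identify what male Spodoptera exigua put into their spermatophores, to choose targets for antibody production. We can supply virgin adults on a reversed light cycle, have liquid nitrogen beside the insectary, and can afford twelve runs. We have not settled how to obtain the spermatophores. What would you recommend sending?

Thank you for asking before collecting. You need to know who made each protein, but a spectrum carries no record of that, and this structure ordinarily forms within a second animal. Whatever adheres from its surroundings gets identified along with it. If you dissect mated females, you could end up paying for an antibody against one of their secretions.

Please send spermatophores completed outside the female, which these males will produce once mating has begun. Pair virgins in the dark period, note the start of coupling, and gently separate them five minutes later. Keep each male alive in a clean container and collect his spermatophore when finished. Use a few pilot pairs to establish timing and confirm a normal bulb, neck and filling. Reserve some runs for natural spermatophores and virgin tracts of both sexes, since female traces remain possible.

Freeze each specimen straight away. Protein cleavage can occur even in these samples, apparently through the male's own enzymes, so we will extract with protease inhibitors and search for semi-tryptic peptides.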